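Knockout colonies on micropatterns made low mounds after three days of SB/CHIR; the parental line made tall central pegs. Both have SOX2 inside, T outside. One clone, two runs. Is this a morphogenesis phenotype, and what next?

It could be, but I would first suspect a difference in colony density at induction. Islands that are already full tend to thicken into mounds and sparse ones may barely rise, both with SOX2 inside and T outside. A knockout that attaches or grows differently could do this despite identical seeding. Next comes a clonal quirk, which two runs of one clone cannot exclude. A true defect in adhesion or contractility is plausible once those are dealt with.

I would work in this order:

- Compare your pre-induction photos, then seed both lines at about 0.5, 1 and 1.5 times the usual density. Aim to start SB/CHIR with islands at least about half covered but still showing bare matrix, although the best coverage may vary by line. Count nuclei per colony on spare coverslips at induction and day 3, and compare shapes at matched starting coverage and counts.
- Keep some colonies until day 4 or 5 to distinguish delay from failure.
- Measure height and width at half height from confocal stacks, along with the SOX2 and T domain sizes, since a thinner T ring is easy to miss. Score about 20 colonies per condition blind in three runs, treating the run as the replicate.
- Add two independent knockout clones and an unedited sibling clone. Confirm protein loss and check pluripotency, mycoplasma and copy number, including 20q11.21. If you have no other clones, an efficiently edited pool or CRISPRi is quicker than deriving them.

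If matching density restores the pegs, the effect is probably on attachment or growth. If only this clone makes mounds, it is probably clonal. If independent knockouts induced before confluence stay low with comparable cell numbers and fate proportions, you have a morphogenesis phenotype, and rescue by re-expression would tie it to the gene. That is the time to stain for F-actin, phospho-myosin light chain, ZO-1 and N-cadherin.

Image with a spacer, because mounting can squash a peg into a mound. For now, I would report "altered colony shape with preserved radial patterning in one clone."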